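Dear colleague,

Anyone misting bacterial plates with oil would expect the widest halo to surround the colony with the most surfactant activity. But a halo also records how far the molecules move. A narrower one can belong to the colony with the strongest extract, probably because its peptides dissolve poorly and stay close to home.

Brain imagers meet a related difficulty when relating MRI signals to how widely nerve fibres fan out. Fanned regions tend to be poorer in myelin, so the fitted slope blends arrangement with density and can be confidently misread. In both fields, one number bearing one name has two sources. Now consider your plan.

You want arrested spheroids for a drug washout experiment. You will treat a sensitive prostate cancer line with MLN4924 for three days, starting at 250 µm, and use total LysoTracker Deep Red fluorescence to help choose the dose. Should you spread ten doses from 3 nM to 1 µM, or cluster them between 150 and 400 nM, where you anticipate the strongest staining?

Your number has two sources as well, brightness and bulk, and when bulk varies widely it decides the comparison. The amount of living tissue enters your total as travel enters the halo and myelin the slope. Untreated spheroids keep growing, so they will outshine arrested ones. In the narrow series you would pick the brightest treated well, believing it the most arrested, when it was merely the least damaged.

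Take the wide series. It is a particular fact about this dye that it marks the viable outer layers and brightens only slightly with arrest. Its total follows ATP downward, reaching half at around 70 nM in a sensitive line, well before overt death. Add a caspase-3/7 probe with the drug, stain with 20 nM dye for about eight hours, and finish with ATP in those wells. For the washout, choose a dose that leaves spheroids small and intact, with their mean brightness preserved and little caspase signal.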